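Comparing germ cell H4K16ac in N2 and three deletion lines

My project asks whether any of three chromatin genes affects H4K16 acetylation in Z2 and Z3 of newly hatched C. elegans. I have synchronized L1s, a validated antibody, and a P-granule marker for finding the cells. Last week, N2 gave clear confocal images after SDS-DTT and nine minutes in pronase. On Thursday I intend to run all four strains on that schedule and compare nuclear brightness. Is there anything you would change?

L1s of different strains can need very different amounts of time in pronase, even when no cuticle defect has been reported. Seven minutes suits some, others take 15–30, and genotype does not tell you which. At nine minutes, a slow deletion line might exclude antibody and appear to have lost H4K16ac. Lengthening the treatment for everyone risks destroying the fast lines, so let each tube's appearance decide when it stops.

Start with four matched pellets of roughly 5 µL, never over 40 µL, and wash them in water. Give each exactly 2 minutes in 200 µL of freshly thawed 20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT and 3% sucrose. Dilute with 800 µL egg buffer, pellet at 16,000 × g for 1 minute, and do five egg buffer washes.

Digest at room temperature in 100 µL egg buffer containing 15 mg/mL pronase E, drawing the larvae through a 25-gauge needle a few times each minute. Now comes the part that matters most. Every few minutes, put 1–2 µL from each tube, including N2, under the dissecting microscope. Once worm pieces and single cells, which look like dust at 100×, start becoming more numerous, stop that tube with 900 µL L-15 containing fetal bovine serum. Do not wait for full dissociation, because Z2 and Z3 must keep their neighbors. Log the time, spin at 1,300 × g for 3 minutes, wash twice in the same medium, and fix.

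After staining, verify somatic signal. Divide each germ nucleus's mean intensity by that of the closest somatic nucleus in the same slice, and average within each larva. This works provided the deletions do not alter somatic H4K16ac.

Try each line before Thursday. If one stays intact through 30 minutes, its lack of staining is uninformative, and an independently constructed line may help. The timing evidence is only bench experience, so also plot ratio against digestion time for your N2 replicates.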